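An immunologist would assume that giving cells longer to respond gives more to stain. I read that in mangabey blood cells it can give less: interferon comes in a short burst, and whatever escapes before secretion is blocked is never counted.

Someone blocking fat export from the larval fly gut by disabling the trafficking protein dynamin would also expect patience to pay. The droplets that build up by six hours are largely gone after a day, perhaps because fat uptake also breaks down. In both, waiting lets the evidence disappear.

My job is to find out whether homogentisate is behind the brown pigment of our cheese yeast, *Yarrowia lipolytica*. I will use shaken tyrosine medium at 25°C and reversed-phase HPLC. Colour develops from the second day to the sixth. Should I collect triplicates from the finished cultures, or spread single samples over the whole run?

The first option inspects only the aftermath, and anything consumed along the way could read as never made. Homogentisate would be my interferon or fat droplets, with pigment formation as the likely drain. I might reject the right pathway three times over.

In *Aeromonas media*, this precursor peaks when colour first appears and nearly vanishes while darkening continues, probably by oxidizing. I can only suspect that for yeast, so I'll spread the samples. I'll take one at the first tint and others at most twelve hours apart around it, acidifying and freezing each supernatant promptly. That should reveal a brief peak if there is one.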